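The gene ail can sit in a Yersinia enterocolitica genome while a standard virulence database screen returns no hit for it. The stored reference is probably too divergent to pass the similarity cutoff. Other genes turn up normally, so I would have trusted the output.

I also read about hybrid fruit flies. A standard antibody to the germ cell protein Vasa recognises only one parent species' version. Early germ cells can have detectable amounts of only the other, so they seem to be missing, even while older egg chambers stain.

In both, success with one version of a target hides blindness to another. Now for my own job.

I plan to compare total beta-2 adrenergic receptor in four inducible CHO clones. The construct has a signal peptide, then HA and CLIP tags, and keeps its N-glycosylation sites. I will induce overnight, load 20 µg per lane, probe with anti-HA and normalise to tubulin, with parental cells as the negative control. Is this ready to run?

I too am asking one detector for a total across versions, and any version it fails to recognise will count as nothing. Mine are immature and mature receptor. An inducible band would reassure me just as those other genes and older egg chambers do, and I could rank a clone lowest merely because it matures its receptor efficiently.

On a similarly tagged M3 receptor, anti-HA can miss the predominant, N-glycosylated form even after denaturation. The reason is unknown and the evidence covers one construct, so for mine this is a suspicion. My versions come from one gene, so the control must vary processing instead of species.

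The plan needs changing. I will add cells given about 6 µM tunicamycin throughout induction and probe identical lysates with anti-HA and anti-SNAP/CLIP. On the latter blot, the drug should replace the mature band with a faster one. Unless the antibodies' patterns match, I will rank clones by anti-SNAP/CLIP, summing the background-subtracted mature and immature bands and dividing by tubulin.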